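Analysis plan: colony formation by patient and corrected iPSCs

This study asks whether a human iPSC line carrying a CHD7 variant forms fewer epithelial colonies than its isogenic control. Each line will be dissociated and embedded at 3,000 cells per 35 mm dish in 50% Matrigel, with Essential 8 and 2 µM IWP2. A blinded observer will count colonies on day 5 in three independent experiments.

The primary comparison will use dishes seeded with both 1% (w/v) serum albumin and 10 µM Y-27632. The customary ROCK inhibitor alone does not adequately rescue dispersed, embedded cells in this albumin-free medium. Counts obtained that way would understate both lines' capacity and could obscure a genotype effect. Albumin will be withdrawn at 24 hours, with Y-27632 and IWP2 maintained.

Because the benefit has not been consistent across laboratories, each line will first be tested in triplicate with Y-27632, albumin, their combination, and 10% CloneR. We expect the last two to be similar. If survival stays low, we will try supplementing for all five days, then fix one schedule for both genotypes.

Cloning efficiency will be calculated per dish as 100 × colonies / 3,000. We will average dishes within each experiment and report the difference between lines with its confidence interval. Sample colonies will be checked for a single Ezrin-lined lumen, expression of OCT4, SOX2, NANOG and OTX2, and absence of TBXT. Mixed fluorescent and unlabelled cultures will reveal any aggregation.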